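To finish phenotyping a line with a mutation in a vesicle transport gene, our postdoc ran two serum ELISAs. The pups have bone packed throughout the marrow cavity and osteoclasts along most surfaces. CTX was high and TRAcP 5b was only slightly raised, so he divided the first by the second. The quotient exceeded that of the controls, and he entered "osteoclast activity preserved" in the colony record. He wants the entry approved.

Hold the entry. A transport defect can impair TRAP secretion and shrink the denominator, while numerous feeble osteoclasts may keep CTX high. The quotient is unvalidated here, so check it against actual resorption.

Because marrow is unavailable, differentiate splenocytes from mutants and littermates on bone slices using M-CSF and RANKL. For each mouse, divide pit area by the multinucleated TRAP-positive count in parallel wells. Fix a margin beforehand from control variability. A mutant/control confidence interval wholly below it means defective resorption, one above means intrinsically functional cells, and one spanning it requires more mice.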